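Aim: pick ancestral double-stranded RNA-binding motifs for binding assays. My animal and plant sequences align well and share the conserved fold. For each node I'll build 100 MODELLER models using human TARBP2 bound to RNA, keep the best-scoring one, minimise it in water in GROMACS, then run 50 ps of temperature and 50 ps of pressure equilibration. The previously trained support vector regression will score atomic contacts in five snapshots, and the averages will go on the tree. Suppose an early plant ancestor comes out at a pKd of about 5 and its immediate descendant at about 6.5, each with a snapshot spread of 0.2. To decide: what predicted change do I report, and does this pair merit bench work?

A pKd of 5 corresponds to 10 µM and 6.5 to about 0.3 µM, so I have a gap of 1.5 log units, or roughly 2 kcal/mol. I need to see what could manufacture that much.

Both plant models inherit their geometry from human TARBP2, and a plant template might score them differently. But the fold is conserved, the alignment is good, and an ancestor and its immediate descendant should share most of their sequence. Template bias should therefore move both scores in much the same direction. It would have to differ between them by about 1.5 units to erase the change, whereas my rough expectation is a few tenths, absent an insertion or deletion in an RNA-contacting loop. That does not undermine the choice.

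The snapshot spread is more tempting to overread. My 100 ps of equilibration lets water and local contacts relax, but loops and buried side chains rearrange over nanoseconds or longer. The five snapshots therefore sample one local structure, and 0.2 describes its jitter. The regression's error could plausibly be around one log unit per prediction, as a rough figure. If the two errors were independent, that would give about 1.4 on the difference, but such similar proteins should share much of their error. The direction is thus more credible than the exact size, which is enough for choosing candidates.

I will report a predicted increase of about 1.5 pKd units, or roughly 30-fold tighter binding, along this branch, labelling the 0.2 as snapshot variation rather than a confidence interval. The pair merits bench work. I will express both motifs and titrate them against the same double-stranded RNA from roughly 10 nM to 100 µM, solubility permitting, with labelled RNA well below 0.3 µM so that ligand depletion does not compress the difference.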